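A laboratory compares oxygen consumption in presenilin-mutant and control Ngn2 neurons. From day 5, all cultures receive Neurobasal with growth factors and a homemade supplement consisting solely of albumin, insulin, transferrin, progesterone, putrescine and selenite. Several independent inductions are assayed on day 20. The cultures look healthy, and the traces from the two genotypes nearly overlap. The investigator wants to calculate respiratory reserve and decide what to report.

Before accepting a negative respiration result, consider the culture history. Standard B-27 contains vitamin E, glutathione, catalase and superoxide dismutase, which may protect mutant neurons enough to obscure a deficit. Cultures intended for this comparison are therefore best moved to B-27 minus antioxidants on day 5. Age also matters, because a deficit visible at day 12 with miR-9/9* and miR-124 may need until day 20 with Ngn2 alone.

Here, the supplement has supplied none of those four antioxidants, and the neurons have reached day 20. There is no reason to repeat the experiment in a different supplement. The ordinary analysis applies.

1. Inspect the background-corrected traces. Oxygen consumption should fall after oligomycin, rise after a titrated dose of FCCP, and reach its floor after rotenone and antimycin A. Exclude failed injections by the same rule for both genotypes.

2. Subtract that floor from the last baseline reading to obtain basal respiration.

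3. Subtract the same floor from the FCCP reading to obtain maximal respiration.

4. Divide maximal by basal respiration to express spare capacity. Examine both components too, since proportional changes cancel in a ratio.

5. Compare nuclear counts and maturation markers to confirm that the cultures are similar in survival and development.

6. Average replicate wells for each line within each induction. Estimate the genotype difference and its confidence interval, accounting for repeated inductions of the same line.

If the calculation agrees with the traces, report that no difference was detected in these lines, in this medium, at day 20. The interval shows how large a deficit remains plausible.

Such an outcome is credible, as findings on presenilin and respiration vary among laboratories. Anyone who later adopts a richer supplement should check its influence in parallel wells.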